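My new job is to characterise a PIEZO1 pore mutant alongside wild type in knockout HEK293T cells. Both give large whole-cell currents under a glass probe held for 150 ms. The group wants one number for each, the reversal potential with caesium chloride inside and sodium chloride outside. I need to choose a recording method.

A parked probe gives me pause, since deformed cells relax and the stimulus dwindles. That probably deactivates PIEZO1 and can disguise defective inactivation. Labs differ on this, so I'd check any inactivation claim with pressure clamp.

But the mistake needs a decay that I attribute to gating, and this job has none. Reversal potential depends on permeabilities and ion concentrations. Closing channels shrinks the current without moving its zero crossing.

Ordinary poking will do. I'll deliver one indentation at each voltage from −60 to +60 mV, subtract the pre-stimulus current, correct for the junction potential, and interpolate where the peak changes sign.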